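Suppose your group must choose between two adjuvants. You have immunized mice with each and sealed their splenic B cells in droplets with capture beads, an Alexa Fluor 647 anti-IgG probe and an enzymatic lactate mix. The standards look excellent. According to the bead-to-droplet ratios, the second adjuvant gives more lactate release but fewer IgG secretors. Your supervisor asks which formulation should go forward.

Before you rank anything, ask whether you could see secretors equally well in both groups. With lactate mix present, some live B cells destroy this dye throughout their droplets. The share can run from about a tenth to over half, and it varies with immunization, so it could decide your winner. Standards contain no cells and will miss it. Ratios can hide it.

So return to whole-droplet intensity. For every cell, calculate percent loss as 100 × (first intensity − lowest later intensity) / first intensity. Run cells from both groups with and without the mix, imaging every ten minutes, with empty neighbors as bleaching controls. Flag losses above the median plus three standard deviations of occupied, kit-free droplets, and rule out tracking errors.

Report each adjuvant's flagged fraction, and mark those cells' IgG as unmeasurable. Can you just drop them? No, because the remainder leans toward lower lactate and, less certainly, higher IgG. Compare it with the kit-free run. If many droplets fade, choose your adjuvant from the kit-free secretion results.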